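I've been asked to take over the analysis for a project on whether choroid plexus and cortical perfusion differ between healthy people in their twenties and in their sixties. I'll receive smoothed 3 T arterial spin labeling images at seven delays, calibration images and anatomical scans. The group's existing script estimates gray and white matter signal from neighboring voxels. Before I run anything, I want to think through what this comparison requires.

The plexus sits in cerebrospinal fluid (CSF), and the script has no term for that. Whatever signal occupies the fluid will be called tissue perfusion. Adding the term changes plexus estimates by about 30% on average and cortical ones by about 10%, with values dropping near ventricles and sulci. Older people generally have larger fluid spaces, so I can't assume that this cancels between groups.

Labeled water does enter CSF. It likely explains some of the plexus shift, and crossing arteries likely add to it even after their modeled signal is subtracted. An untested possibility is that blur or segmentation error displaces tissue signal, in which case I'd be removing real perfusion. Still, the term improves accuracy in simplified, artery-free simulations, and it is my default.

First I'll bring the gray matter, white matter and CSF fractions into perfusion space. Then, for each delay and each 5 × 5 in-plane kernel, I'll solve by least squares:

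ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

ΔM is the measured difference, the p's are my fractions, and the m's are the signals I want. I'll keep all three terms at all seven delays, accepting some noise at short timings. Only kernels with hardly any CSF, such as those in deep white matter, get two terms, because the third is unstable there. Then mGM goes into the usual perfusion quantification.

It will be tempting to call mCSF blood–CSF exchange, but it peaks much earlier than true CSF signal. I'd need a longer scan with echo times around 1.3–1.8 s for that.

Finally, I'll redo the age comparison without the term. A gap won't reveal its cause or which fit is closer, and both fits might share errors. If the conclusion stands, I'll report the three-compartment result. If it doesn't, I'll keep the term, recheck segmentation, match the maps' blur to the images, and report both.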